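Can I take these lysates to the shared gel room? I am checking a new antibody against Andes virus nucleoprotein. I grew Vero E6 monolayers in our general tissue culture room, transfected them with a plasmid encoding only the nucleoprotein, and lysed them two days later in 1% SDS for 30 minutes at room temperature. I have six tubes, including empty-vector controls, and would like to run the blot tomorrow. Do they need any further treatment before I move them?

Best answer: You can take them as they are. Unheated SDS is a concern when the cells are infected with hantavirus. Such monolayers can stay infectious after half an hour in 1% SDS, despite its denaturing strength, so their lysates need a treatment validated on infected cells before leaving containment. Your cells received a plasmid for a single protein, which cannot produce infectious virus. There is therefore no hantavirus to inactivate. Carry the closed tubes over under your ordinary rules for recombinant material, and prepare the blot as usual.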